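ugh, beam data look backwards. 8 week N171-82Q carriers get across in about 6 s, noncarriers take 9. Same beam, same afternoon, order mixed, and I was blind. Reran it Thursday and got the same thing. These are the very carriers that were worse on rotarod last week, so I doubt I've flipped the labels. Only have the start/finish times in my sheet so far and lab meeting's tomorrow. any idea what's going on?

Your result is probably real. Young N171-82Q carriers can cross a beam faster than noncarriers despite a rotarod deficit, because total time mixes coordination with motivation. The direction varies between labs and can reverse with age, and the cause is unsettled, so check these in your mice:

1. The carriers are fast but sloppy, perhaps rushing to escape or braking poorly. They would show more hindfoot slips, in which case slips should be your endpoint.
2. The noncarriers pause more. If so, the gap should vanish when you count only moving time. Next run, train everyone to cross without stopping, toward a dark box with home bedding.
3. Size or sex differs between groups. Smaller mice can find a beam easier, so plot time against weight within each sex and adjust if they track.

If you have video, score start delay, pauses and slips for five mice per genotype tonight, still blind. Otherwise, filming a few crossings on your phone should take under an hour. If both groups cross cleanly without stopping, the beam is probably too easy, so try a 6 mm square or a round one next.

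For tomorrow, show individual mice from both sessions beside the rotarod data, and say that carriers reproducibly cross sooner, which can accompany motor impairment in this line at this age, with slips and pauses the next things to check. I wouldn't describe it as better balance.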